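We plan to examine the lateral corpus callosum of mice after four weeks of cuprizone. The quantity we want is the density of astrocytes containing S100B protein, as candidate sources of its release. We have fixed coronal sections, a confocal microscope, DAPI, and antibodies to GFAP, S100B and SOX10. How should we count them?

Most people would worry about S100B in oligodendroglia, but your SOX10 antibody lets you exclude those cells.

The job also resembles those in which one detector is trusted to total several forms of a target. Blots of the enzyme PTEN, for instance, understate oxidation when an antibody overlooks one oxidized form, probably because its binding site is masked. Similarly, S100B can miss roughly a third of astrocytes in your region.

That error requires the overlooked forms to belong in the total. You want only astrocytes that contain S100B, so those without it are correctly left out.

Go ahead with the usual stain of S100B, SOX10 and DAPI. Segment the nuclei automatically, count those that are S100B-positive and SOX10-negative, divide by the sampled volume, and report the density of S100B-positive astrocytes.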